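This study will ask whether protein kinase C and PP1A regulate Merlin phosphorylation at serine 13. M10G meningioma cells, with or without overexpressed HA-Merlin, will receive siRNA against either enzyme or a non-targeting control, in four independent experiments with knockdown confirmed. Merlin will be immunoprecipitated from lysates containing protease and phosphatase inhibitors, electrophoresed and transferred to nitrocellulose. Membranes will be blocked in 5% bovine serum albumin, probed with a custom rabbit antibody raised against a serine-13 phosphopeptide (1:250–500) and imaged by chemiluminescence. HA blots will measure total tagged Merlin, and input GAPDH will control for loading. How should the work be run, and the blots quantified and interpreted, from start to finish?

The measurement depends on preserving Merlin's phosphorylation state from lysis onward. Cells should be harvested at matched density, roughly 48–72 hours after siRNA, because contact and serum affect Merlin phosphorylation. Lysis should be rapid and cold, with EDTA to stop kinases and an inhibitor that covers PP1, such as microcystin or calyculin A. Vanadate alone would be insufficient. Albumin is a suitable block because it avoids milk's phosphoproteins, and nitrocellulose poses no particular problem.

The immunoprecipitating antibody also enters the gel, where an anti-rabbit secondary could detect it. Its heavy chain runs near 50 kDa and Merlin near 70 kDa, so full reduction and adequate separation should prevent interference. Mouse anti-HA beads and a beads-only lane make this easy to confirm.

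The custom antibody matters more, since phosphopeptide sera can also recognize unphosphorylated protein or neighbouring phosphoserines, here including serines 10 and 12. Substantial cross-reactivity would flatten or misassign a change. Signal should disappear with an S13A mutant and after lambda phosphatase treatment of washed, inhibitor-free beads, while total Merlin remains.

With that validation, the design is sound. Each experiment's conditions should be run on one gel and imaged below saturation, with total Merlin measured on a parallel blot of the same eluate to avoid stripping losses. Background-subtracted phosphoserine-13 signal should be divided by immunoprecipitated HA signal, or by total Merlin signal for endogenous protein, which HA cannot report. GAPDH checks input only and should not be the denominator. Ratios should then be compared with the matched non-targeting control on a log scale across the four experiments. A decrease after PKC knockdown and an increase after PP1A knockdown would support opposing regulation of serine 13, although direct action would require purified-enzyme assays. An unchanged ratio would not exclude a role, because other isoforms may compensate.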